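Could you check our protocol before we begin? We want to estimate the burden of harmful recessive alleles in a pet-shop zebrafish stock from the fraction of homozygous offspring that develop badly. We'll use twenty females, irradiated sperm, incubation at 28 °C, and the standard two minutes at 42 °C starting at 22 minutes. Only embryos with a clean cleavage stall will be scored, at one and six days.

Unrepresentative sampling would be most people's objection, but twenty mothers is a reasonable first survey.

What concerns me is that your preparation can cause the very outcome you're counting. Selecting specimens in which a stressful procedure succeeded doesn't select those it spared, and the harm may vary sharply with when it was applied.

At 22 minutes you will be heating embryos as mitosis starts, when tolerance is low. Many will stall neatly and still develop badly, so you will overestimate the genetic burden.

Change the timing before you run it. Health after doubling depends on the stage heated, whatever the stall rate or the cleavage skipped. Embryos cope best in the two minutes or so between pronuclear fusion and prophase, around 18 minutes, later than the traditional early shock and earlier than yours. We don't know why. Check this locally by shocking siblings every two minutes from 12 to 24 and scoring morphology and swim bladders. Even the best time causes losses, so include similarly shocked eggs from a line free of recessive lethals, and report your stock's excess over that baseline.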